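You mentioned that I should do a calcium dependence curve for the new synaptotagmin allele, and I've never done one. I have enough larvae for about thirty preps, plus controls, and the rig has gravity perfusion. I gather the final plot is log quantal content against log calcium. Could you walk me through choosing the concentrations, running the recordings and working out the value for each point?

I'd use HL3.1 with 0.1, 0.15, 0.2, 0.3 and 0.4 mM calcium, keeping magnesium at 4 mM. Pilot three mutants first, and shift the range upwards if they barely release.

1. Run the whole series in each prep, aiming for 10 to 12 per genotype with controls interleaved. If impalements won't last, use one concentration per prep, with five preps each.
2. Record from muscle 6 in A3 or A4, accepting cells at -60 mV or more negative. Set the stimulus to recruit both axons.
3. Perfuse at about 2 mL/min for five minutes per change, until responses stabilize. Vary the order, and repeat the first concentration last to check for rundown.
4. At each concentration, collect a minute or two of minis and 20 to 30 responses at 0.2 Hz, or 100 where failures are common.
5. Divide mean EJP, including failures, by mean mini amplitude. Above about 5 to 10 mV, correct the EJP for nonlinear summation using V/(1 - V/D), where D is the driving force, or use voltage clamp. Where failures are frequent, cross-check with ln(trials/failures).
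6. Fit each prep's log-log slope over the straight, low-calcium portion, then compare genotypes. Controls should give roughly 3 to 4.

A parallel rightward shift suggests reduced calcium sensitivity or fewer releasable vesicles, while a shallower slope suggests altered cooperativity.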